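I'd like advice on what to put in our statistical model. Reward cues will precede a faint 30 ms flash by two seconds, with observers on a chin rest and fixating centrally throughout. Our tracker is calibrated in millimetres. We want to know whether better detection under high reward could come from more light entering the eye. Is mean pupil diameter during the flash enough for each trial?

Gaze angle is the usual concern with diameter measurements, but your steady head position and central fixation take care of it.

A subtler issue is that you are sampling a delayed response while it is still developing, when its level may say little about its cause. People probably prepare at the last moment for a predictable target, so size can miss a difference in effort that appears in the slope between roughly −700 and +300 ms.

That may well happen in your observers, but it cannot change your answer. The light admitted depends on how wide the pupil is during the flash, regardless of how quickly it is opening or how wide it later becomes.

One mean per trial is enough. Convert it to area, multiply by flash luminance, and enter that in your detection model alongside reward.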